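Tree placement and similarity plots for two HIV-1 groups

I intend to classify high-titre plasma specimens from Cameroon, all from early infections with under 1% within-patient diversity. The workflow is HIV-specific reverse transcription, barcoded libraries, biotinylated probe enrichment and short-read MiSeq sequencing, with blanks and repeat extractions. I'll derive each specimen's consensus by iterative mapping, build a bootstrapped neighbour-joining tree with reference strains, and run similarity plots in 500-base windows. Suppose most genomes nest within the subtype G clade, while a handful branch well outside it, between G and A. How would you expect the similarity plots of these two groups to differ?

I first need to ask what puts a genome between two clades. A whole-genome tree compresses all sites into one placement, so a virus with some G segments and some A segments gets pulled towards both. A separate lineage, moderately distant from both throughout its length, could land in a similar place. The plots would distinguish these, because a mosaic switches its closest relative along the genome, whereas a uniformly divergent lineage has no sustained close match. Cameroon does harbour unusual lineages, but A/G recombinants, particularly CRF02_AG, are very common there, so I think mosaics are much more likely.

Could the workflow manufacture a mosaic? In a dual A and G infection, regional differences in priming or capture could make the consensus alternate between two viruses. But those subtypes differ by roughly 10–15%, so diversity under 1% leaves no substantial second population. Template switching between nearly identical genomes cannot create subtype blocks, and high titres, blanks and repeat extractions make contamination a poor explanation.

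I also wonder about resolution. A 500-base window should contain dozens of differences between A and G, enough to reveal long segments. Short inserts may blur, and conserved regions may give ambiguous crossings, but enough A sequence to pull a genome well outside G should be visible.

I therefore expect the genomes nested within G to be most similar to G along essentially their whole length, with the curves rising and falling together as conservation varies. The intermediate handful should show crossing curves, with G highest over some stretches and A over others, and the crossings marking approximate recombination breakpoints. I would include CRF02_AG among the references, since a match to it throughout would identify that circulating form, and confirm any different pattern with separate trees for the segments.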